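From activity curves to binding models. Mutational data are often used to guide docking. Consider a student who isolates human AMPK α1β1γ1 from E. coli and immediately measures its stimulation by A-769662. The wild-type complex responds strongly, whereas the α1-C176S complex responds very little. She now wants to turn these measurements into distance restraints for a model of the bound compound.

Bacterially made wild-type carries phosphate on roughly three-fifths of its β1-Ser108, whereas C176S appears to lack this autophosphorylation despite remaining activatable. Because the phosphate stabilises the drug pocket, a lost response does not establish contact with Cys176. The observation has limited support and should be checked by blotting both proteins for pSer108 against total β1. The student should then phosphorylate both with CaMKK2 and MgATP, confirm matching plateaus at Thr172 and Ser108, and reassay. If the mutant recovers, her data justify no restraint to the cysteine.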